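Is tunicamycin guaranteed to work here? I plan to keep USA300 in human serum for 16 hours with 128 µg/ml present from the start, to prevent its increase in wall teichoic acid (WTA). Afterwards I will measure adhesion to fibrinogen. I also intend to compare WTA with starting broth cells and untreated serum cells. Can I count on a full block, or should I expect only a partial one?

Expect complete prevention of the rise. That dose works in this system, as does tarocin A1 at 64 µg/ml, whereas 128 µg/ml targocil leaves D-alanylated WTA elevated. The broth level of polymer will remain, so you are testing only the extra WTA.

Keep your controls and extract equal cell numbers. Once serum alone shows a rise, calculate (inhibitor − broth)/(serum − broth). If that is near zero and viable counts have held, go ahead and treat unchanged adhesion as evidence against a role for the increase.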